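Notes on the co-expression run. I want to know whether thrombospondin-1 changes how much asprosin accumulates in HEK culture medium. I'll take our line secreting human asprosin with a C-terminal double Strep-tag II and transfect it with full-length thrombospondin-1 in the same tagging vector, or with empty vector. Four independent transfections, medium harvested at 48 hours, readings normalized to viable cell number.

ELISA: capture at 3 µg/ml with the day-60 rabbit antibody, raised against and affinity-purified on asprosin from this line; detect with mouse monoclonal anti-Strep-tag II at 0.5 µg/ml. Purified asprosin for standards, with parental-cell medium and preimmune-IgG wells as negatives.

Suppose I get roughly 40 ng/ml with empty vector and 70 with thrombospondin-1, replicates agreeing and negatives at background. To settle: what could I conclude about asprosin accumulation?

The assay's specificity rests on the capture antibody, because the detector recognises both asprosin and the tagged thrombospondin-1. The rabbit was immunised with tagged asprosin, and purification on that same protein would retain any anti-tag antibodies. Thrombospondin-1 could therefore be captured and detected without any asprosin. As a trimer carrying six Strep-tag II copies, it can bind avidly and still leave tags free for detection.

The extra 30 ng/ml represents roughly 1 to 2 nM asprosin. Overexpressed thrombospondin-1 could readily reach that concentration, so even a modest anti-tag fraction could explain the increase. Neither negative tests this: parental medium lacks tagged protein, and preimmune IgG lacks the induced antibodies.

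Cross-reaction with placensin matters little. Endogenous placensin has no tag for the detector and is unlikely to be abundant enough to compete for capture.

The rise from 40 to 70 ng/ml therefore would not establish greater asprosin accumulation, and could be entirely thrombospondin-1 signal. Medium from parental cells transfected with tagged thrombospondin-1 should be tested in the same ELISA. Accumulation can then be measured by repeating with untagged thrombospondin-1, or by a quantitative reducing anti-Strep blot, which separates the two proteins by size.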